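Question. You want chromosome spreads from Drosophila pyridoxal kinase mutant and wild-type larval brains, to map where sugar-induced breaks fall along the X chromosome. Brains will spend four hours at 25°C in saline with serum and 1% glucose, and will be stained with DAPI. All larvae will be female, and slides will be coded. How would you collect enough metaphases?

Model answer. Unequal numbers of X chromosomes might distort the maps, but using only females removes that concern.

Collecting metaphases requires a drug to act on cells whose metabolism we have deliberately disturbed. Whenever the condition under study can alter the response to a preparative step, a common protocol may prepare the groups differently.

Here the obvious drug is colchicine. After 90 minutes at 10 µM, wild-type cells lose their spindles, but about 40% of mitotic cells in glucose-treated mutants keep theirs, possibly because their microtubules are stabilized. Some reach anaphase, so the brains with most breaks to map may supply the fewest usable spreads.

I would include 1.7 mM tyrosine for both genotypes from the start, dissolving it at 0.31 mg/mL in warm saline and cooling before adding serum. Colchicine would go in at 2.5 hours, to 10 µM. Tyrosine roughly halves resistance without detectably changing the amount of breakage. Pyridoxal phosphate also improves arrest, but suppresses the breaks I want to map. I would stain parallel brains for tubulin, expecting some surviving spindles, and map a mutant set without tyrosine to check that break positions agree.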